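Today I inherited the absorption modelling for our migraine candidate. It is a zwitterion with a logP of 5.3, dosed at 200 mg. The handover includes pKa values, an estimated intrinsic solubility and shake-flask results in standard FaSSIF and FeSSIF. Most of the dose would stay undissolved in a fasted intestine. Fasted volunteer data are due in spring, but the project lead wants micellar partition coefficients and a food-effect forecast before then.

Neither medium contains fatty acid, and that matters for a zwitterion this lipophilic. Oleic acid could take away around half its fasted solubility and move fed solubility severalfold either way with pH. Using only the existing numbers, I risk forecasting too much fasted exposure and too little food effect. The precedent is slim, so I must measure the direction myself.

I will make four media. The fasted base is 3 mM taurocholate with 0.75 mM phosphatidylcholine, and the fed base is 15 mM with 3.75 mM. Each gets a twin containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. I will mix ethanolic stocks, evaporate them and redisperse in phosphate buffer, using acetate for pH 5.

I need fasted readings at pH 6.5 and fed readings at 5, 6.5 and 7, with final pH recorded and dilutions that tolerate fivefold changes up or down. Spare vials go to oleic acid alone or extra pH values. I will run few bile-free blanks and, if they are unquantifiable, vary the assumed intrinsic solubility in the model.

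The equation is S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their partition coefficients, B is bile salt molarity and W is 55.6 M. It cannot see added lipid, so the standard and supplemented pairs must have separate fits. I will start from fasted pH 6.5 and fed pH 5, examine the fasted residual especially, and use the other pH values to expose failures.

Next I will simulate both states with each set and report both, provisionally backing the supplemented one. The spring fasted data are the real test, since permeability-limited fed predictions may hardly differ.

Finally, I will compare cell permeability in fasted and fed media at matched pH, below saturation. If more micelles raise it, I will consider driving absorption with total rather than free concentration.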